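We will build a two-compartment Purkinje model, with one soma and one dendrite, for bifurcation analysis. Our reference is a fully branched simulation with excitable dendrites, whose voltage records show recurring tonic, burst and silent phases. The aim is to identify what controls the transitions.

Plain collapse shortens dendrites, risking tonic firing here and bursting in neocortical pyramidal models. Because added load cannot replace distance, our dendrite will be one long, thin, active cylinder. Its capacitance, calcium shell depth, and channel, pump and exchanger densities will be multiplied by original over reduced dendritic area. Starting from several hundred micrometers, we will tune length at our axial resistivity, rescaling each time. Immediate bursting will trigger lengthening, while absent bursting will trigger searches in both directions. Since precedent is limited, acceptance requires reproducing every reference phase in both compartments.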